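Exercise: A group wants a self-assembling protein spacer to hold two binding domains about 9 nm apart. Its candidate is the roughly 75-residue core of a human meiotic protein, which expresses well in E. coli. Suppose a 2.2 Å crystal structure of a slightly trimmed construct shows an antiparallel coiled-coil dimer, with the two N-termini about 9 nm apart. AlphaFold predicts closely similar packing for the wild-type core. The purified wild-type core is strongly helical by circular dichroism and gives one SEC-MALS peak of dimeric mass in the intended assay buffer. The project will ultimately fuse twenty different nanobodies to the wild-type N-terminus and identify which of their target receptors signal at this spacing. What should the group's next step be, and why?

Twenty fusions will depend on one distance, and that distance was measured in a crystal of a trimmed protein. The spacer will be the untrimmed protein in solution, so I want to know how much of the evidence connects the two.

At 2.2 Å, I have little worry that the helices were traced backwards. Aggregation and mixed oligomers also look unlikely, given one dimeric peak in the assay buffer. Any dimer separates if diluted far enough, but nothing here yet suggests that this one is weak.

Length bothers me more. Seventy-five residues make about 11 nm of continuous helix, which comfortably allows the proposed spacing. Yet reach needn't grow steadily with chain length. Trim heavily and the dimer fails, while restoring even a few hydrophobic terminal residues could stabilise a folded-back arrangement, making the longer chain the shorter object. A compact four-helix dimer might span only 5 or 6 nm. It would still be strongly helical and have exactly the same mass, so neither circular dichroism nor MALS would expose it.

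AlphaFold offers some comfort, but it can favour a regular coiled coil without establishing which conformation dominates in solution. Crystallisation, at very high concentration, could favour that same form. If both mislead, the screen might still produce hits, all assigned to the wrong spacing. That makes one measurement of shape worth a short delay.

The group should next run SEC-SAXS on the wild-type core in assay buffer, before building the panel. I would compare the scattering curve and pair-distance distribution with the crystal model, with its missing residues restored, and proceed only if they support a rod roughly 11 nm long. This wouldn't locate the N-termini directly, but it would make the crystallographic spacing much more credible. I am unsure whether the wild type really is extended, and quite confident that this is the uncertainty to settle first.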